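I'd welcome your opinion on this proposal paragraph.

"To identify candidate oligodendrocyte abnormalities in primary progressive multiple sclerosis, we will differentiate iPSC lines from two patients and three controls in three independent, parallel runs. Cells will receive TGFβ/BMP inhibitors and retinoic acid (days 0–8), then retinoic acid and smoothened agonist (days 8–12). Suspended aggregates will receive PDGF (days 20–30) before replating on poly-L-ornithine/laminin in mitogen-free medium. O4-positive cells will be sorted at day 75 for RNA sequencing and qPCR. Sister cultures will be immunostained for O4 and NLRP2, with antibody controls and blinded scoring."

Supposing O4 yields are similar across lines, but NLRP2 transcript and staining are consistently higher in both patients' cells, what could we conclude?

The design suits its aim of finding candidates. Parallel runs guard against a single unusual differentiation, sorting compares cells at a broadly similar stage, and similar O4 yields make a gross difference in differentiation efficiency an unlikely explanation. Controlled, blinded staining shows whether the transcript difference extends to protein.

One might wonder whether 75 days of artificial culture could itself induce NLRP2. However, patient and control cells spend the same time in the same media, so general induction would raise expression in both groups. To produce a difference, the patient lines would have to respond differently to those conditions, and that would itself be a candidate abnormality worth following. Whether it also occurs in the brain is a question for later work, and the paragraph makes no claim that it does.

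The three runs establish reproducibility within each line, while the biological sample remains two patients and three controls. The wording of the result should reflect that scale, with more donors and patient tissue as the natural next steps.

You could conclude that O4-positive oligodendrocyte-lineage cells from these two patients reproducibly express more NLRP2 RNA and protein than those from the three controls, without an evident defect in generating O4-positive cells. That makes elevated NLRP2 a reasonable candidate abnormality in primary progressive multiple sclerosis, with its generality and any causal role still to be established.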